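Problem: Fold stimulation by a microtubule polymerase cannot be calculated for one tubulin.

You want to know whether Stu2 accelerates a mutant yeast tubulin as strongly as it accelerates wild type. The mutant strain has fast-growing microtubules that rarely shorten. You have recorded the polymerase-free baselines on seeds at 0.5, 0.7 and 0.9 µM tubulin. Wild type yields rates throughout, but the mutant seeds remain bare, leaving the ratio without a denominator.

Entering zero as the baseline would make any growth with Stu2 look like complete dependence on the polymerase. Yet this mutant may assemble so readily that it is consumed in solution. Establish a real baseline first.

1. Confirm the range in which wild type elongates in your buffer. For yeast tubulin, expect little growth under 0.5 µM.

2. Dilute the pure mutant from that range to far below it, for example 0.9, 0.5, 0.3, 0.2, 0.15 and 0.1 µM. This step matters most, because its usable range may lie around threefold lower. If growth appears, collect rates at several workable concentrations and go to step 5.

3. If none works, mix mutant and wild type 1:1, using 0.25, 0.35 and 0.45 µM of each. Pair these with pure wild type at 0.5, 0.7 and 0.9 µM.

4. Run wild type alone at 0.45 µM. If it fails while the blends grow, the mutant is participating, since an inert mutant would leave each blend acting like its wild-type half.

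5. Repeat independently and fit each series to v = kC − b, where v is growth rate and C is total tubulin. The slope k reflects the apparent on-rate. Compare rates and slopes at matched totals, or slopes alone if the ranges do not overlap. Do not choose loadings from b/k, the apparent critical concentration, which is a long extrapolation.

6. Measure growth with and without Stu2 at the same workable tubulin concentration and composition, and report those conditions with each ratio.

A ratio obtained from a blend describes that blend, because effects need not scale with mutant fraction. Support for blending is limited to one mutant at one ratio, so keep the step 4 control. If blends also fail, a smaller mutant fraction is reasonable but untested. Bare seeds do not reveal their cause, so consider pelleting a warmed reaction to look for polymer or aggregates.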